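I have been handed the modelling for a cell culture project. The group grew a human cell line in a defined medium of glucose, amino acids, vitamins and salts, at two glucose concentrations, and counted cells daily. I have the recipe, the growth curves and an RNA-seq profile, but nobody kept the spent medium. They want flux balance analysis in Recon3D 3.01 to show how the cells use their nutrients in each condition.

This medium has no lipid, so the model must build its own membranes, and version 3.01 cannot. Its biomass phospholipids need the generic acyl groups Rtotal, Rtotal2 and Rtotal3, and nothing makes those from real acyl-CoAs. With default bounds, a triglyceride sink runs as a source and hides the gap. If I close it I will get zero growth, and if I reopen it I will be supplying carbon and energy the cells never had. The repair has to come first.

I will close sinks, demands and all uptake except the medium and oxygen, leaving secretion alone. Then I will add three cytosolic reactions:

- stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

Equal shares are an assumption. If I get fatty acid measurements, I will substitute them and keep CoA balanced.

One blocked donor would stop the pool, so each gets a temporary demand test. The octadecadienoyl isomer needs care, since human cells cannot make linoleate. Next I will confirm phospholipid production and growth, then shut all uptake and check that no ATP or carbon appears.

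Only then can I compare media. Uptake bounds from concentration divided by culture time may exaggerate glucose dependence, so if the growth curves show a plateau, I will try expression limits. Zeros can abolish growth, so I will find a microarray profile and replace each with (gene intensity / array median) × RNA-seq median, giving unmatched genes the maximum observed value. I will score reactions by summing isoenzymes and taking the minimum over subunits, cap each permitted direction at α × score, and leave reactions without genes unchanged. Then I will lower α from a nonlimiting value until the growth pattern matches.

That is a fit with thin experimental support, so I need separate measurements to test it. The lipid fluxes will remain unvalidated.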